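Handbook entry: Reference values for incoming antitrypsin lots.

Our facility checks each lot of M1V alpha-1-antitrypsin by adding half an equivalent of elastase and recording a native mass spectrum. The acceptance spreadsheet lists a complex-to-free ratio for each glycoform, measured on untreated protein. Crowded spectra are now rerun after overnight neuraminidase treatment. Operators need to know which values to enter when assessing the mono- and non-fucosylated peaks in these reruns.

1. **Start a separate reference sheet for digested M1V.** Expect equal ratios for matching mono- and non-fucosylated forms. Fucose survives the enzyme, but its benefit does not, probably because it works through the sialylated arm tips. The old sheet would make sound fucosylated material look underactive.
2. **Confirm that digestion is complete.** One leftover sialic acid (291 Da) can pass for two fucoses (292 Da).
3. **Run a resolvable lot with and without treatment, at equal elastase doses, three times independently.** This isolates what digestion does to binding.
4. **Compare peaks 146 Da apart within one variant.** M3 is only 14 Da lighter and lacks the fucose effect even when sialylated.
5. **Compute R = complex/free intensity and F = R(monofucosylated)/R(non-fucosylated).** Adopt the shared value if F, including uncertainty, is within tolerance of one. If it is higher, look for remaining sialylation or overlapping adducts.
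6. **Keep separate values for untreated M1V, and revalidate for other inhibitors.** Digestion can alter function differently in each protein. Antichymotrypsin, for example, retains glycan effects after desialylation.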